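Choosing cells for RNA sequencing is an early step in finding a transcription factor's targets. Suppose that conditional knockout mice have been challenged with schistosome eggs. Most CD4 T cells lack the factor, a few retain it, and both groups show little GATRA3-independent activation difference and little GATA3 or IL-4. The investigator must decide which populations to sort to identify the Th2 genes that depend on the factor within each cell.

Sequencing these two groups could miss the Th2 program entirely. The deleted majority may deprive intact cells of IL-4, leaving both undifferentiated. Evidence for this explanation is limited, so check the intact cells against equally challenged control mice. If they lag, reconstitute irradiated hosts with equal amounts of congenically marked mutant and control marrow, and challenge after at least eight weeks. Confirm that control donor cells respond robustly, lowering the mutant share if necessary. Then sort control and deleted mutant cells from each chimera and compare them pairwise. Differences now reflect intrinsic dependence.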